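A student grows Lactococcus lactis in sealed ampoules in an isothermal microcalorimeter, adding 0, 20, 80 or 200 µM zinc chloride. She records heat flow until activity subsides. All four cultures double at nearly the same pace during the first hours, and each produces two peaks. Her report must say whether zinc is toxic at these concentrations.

1. Most people would first compare early doubling times. Why is that insufficient?

Zinc might strike later, or shift maximal rate and affinity in ways that cancel.

2. What should she fit?

She should plot power P versus cumulative heat H, fitting each phase to P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is heat at exhaustion.

3. What would reveal harm?

Compared with the same zinc-free phase, smaller r0 means lower maximal rate, and larger Hf means lower apparent affinity. Both rising suggests compensation. She should report both for each phase.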